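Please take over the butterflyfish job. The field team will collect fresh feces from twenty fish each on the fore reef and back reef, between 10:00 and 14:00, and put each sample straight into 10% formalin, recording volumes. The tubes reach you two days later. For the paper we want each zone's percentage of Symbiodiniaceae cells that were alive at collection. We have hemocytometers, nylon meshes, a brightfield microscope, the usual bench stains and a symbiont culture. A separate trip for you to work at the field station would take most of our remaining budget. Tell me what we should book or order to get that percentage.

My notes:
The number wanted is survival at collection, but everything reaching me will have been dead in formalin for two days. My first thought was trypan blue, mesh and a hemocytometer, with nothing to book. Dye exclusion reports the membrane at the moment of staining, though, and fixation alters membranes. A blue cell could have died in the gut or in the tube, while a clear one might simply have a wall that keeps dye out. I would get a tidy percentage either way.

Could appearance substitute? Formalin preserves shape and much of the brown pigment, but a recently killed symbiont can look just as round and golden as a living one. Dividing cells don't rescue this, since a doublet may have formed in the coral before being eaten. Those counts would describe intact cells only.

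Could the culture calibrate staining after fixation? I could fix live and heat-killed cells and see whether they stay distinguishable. That would test the very thing I'm doubting, for a few days' work and almost no money. If formalin opens every cell to dye, both lots will turn blue, and if the wall keeps dye out regardless, neither will. No argument tells me which result to expect. What is known comes from a small amount of experimental data, in which the distinction survives: Symbiodiniaceae that enter 10% formalin alive tend to stay golden-brown in trypan blue, and those already dead turn blue. Fixed samples can therefore probably still be scored for life at collection.

I'll book no trip, leave the collection protocol as it is, and make sure we have trypan blue. Before the team goes out, I'll run those culture controls, including known mixtures, with the same two days in formalin. I would reconsider only if they failed to separate. The fecal samples will be briefly homogenized, sieved and stained at 0.16% for five minutes, then counted in the hemocytometer. I'll report each zone's mean percentage of brown cells per fish, noting that dye exclusion doesn't prove a cell could divide.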